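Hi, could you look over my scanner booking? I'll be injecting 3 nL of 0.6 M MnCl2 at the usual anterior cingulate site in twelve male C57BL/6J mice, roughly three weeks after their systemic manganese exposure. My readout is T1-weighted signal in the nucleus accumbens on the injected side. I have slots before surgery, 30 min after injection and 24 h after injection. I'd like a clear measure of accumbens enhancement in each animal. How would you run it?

Your booking fits your readout. I ask for an additional 6 h session when someone's targets include a region that dims by the next day, or one whose timing is unknown. With this injection, the thalamic reticular nucleus and locus coeruleus both dim. You are measuring just the ipsilateral accumbens, which gives more signal at 24 h than at 6 h under the conditions you describe.

Here is how I would proceed.

1. Use identical acquisition settings in all three sessions, and stagger the surgeries so that each mouse reaches the scanner 24 h after its own injection.
2. Confirm the injection position on the 30 min image.
3. Align each animal's scans and normalize their intensities.
4. Place a cube 0.3 mm wide at the same atlas position in the ipsilateral accumbens of every mouse, and take its mean.
5. Divide the 24 h mean by the 30 min mean, and report that ratio as enhancement at 24 h.

Go ahead and confirm the three slots you have.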